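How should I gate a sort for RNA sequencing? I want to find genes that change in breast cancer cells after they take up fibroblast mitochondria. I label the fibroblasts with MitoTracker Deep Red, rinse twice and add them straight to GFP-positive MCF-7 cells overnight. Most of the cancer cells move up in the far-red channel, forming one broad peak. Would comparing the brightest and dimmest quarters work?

Give the stained fibroblasts about 24 hours in dye-free medium before co-culture, and set your gates on that new experiment. Freshly labeled cells continue to shed dye after rinsing, and it collects in their neighbors' own mitochondria. Your brightest quarter could simply have more mitochondria or a higher membrane potential, so your gene list might have little to do with uptake.

For a T75 flask, proceed as follows.

1. A day ahead, label the attached fibroblasts for 20 minutes at 37°C with 100 nM Deep Red in 10 mL complete medium.
2. Rinse well with PBS and follow with five 10 mL washes of growth medium.
3. Leave them in 12 mL dye-free medium at least overnight, ideally for 24 hours. This step matters most, so time it identically across replicates.
4. Remove the medium, rinse with PBS, trypsinize, neutralize and spin.
5. Wash the pellet twice with 10 mL medium.
6. Count the fibroblasts and combine them with the GFP cells, initially at 1:1.

In every run, also expose recipients to donors held in a 0.4 µm insert for the whole co-culture period. Background equals the percentage positive there minus the percentage positive with unstained donors.

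The 24-hour figure rests on microscopy with one dye and few cell types, and your sorter may see fainter leakage. Try rests of 1, 6, 16 and 24 hours on that instrument. Pick one that gives almost no background or median shift while donors stay bright, bearing in mind that division dilutes their label.

Dye could still cross cell contacts without organelles. Before paying for sequencing, look for distinct labeled mitochondria inside recipients in confocal stacks, and follow their movement by time-lapse. An evenly lit network suggests leakage. Confirm key findings with donors expressing a mitochondrially targeted red fluorescent protein. Then sort cells above the insert control's range against negative cells from the same co-culture.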